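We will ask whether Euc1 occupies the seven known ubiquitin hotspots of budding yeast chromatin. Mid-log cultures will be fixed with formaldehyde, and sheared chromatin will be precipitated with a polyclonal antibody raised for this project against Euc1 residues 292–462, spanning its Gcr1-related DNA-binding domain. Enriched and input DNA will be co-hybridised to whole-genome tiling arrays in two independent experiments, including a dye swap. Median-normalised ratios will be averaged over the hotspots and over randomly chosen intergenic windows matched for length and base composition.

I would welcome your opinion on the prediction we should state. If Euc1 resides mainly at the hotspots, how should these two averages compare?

Formaldehyde does more than fix Euc1 in place: it modifies lysines and could obscure epitopes in a domain already pressed against DNA. To erase the signal, though, it would have to hide nearly every epitope across 171 residues. A polyclonal antibody should retain enough exposed targets, so I would expect reduced yield at worst.

The antibody might also recognise another DNA-bound protein, perhaps through the Gcr1-related domain, and antibody or beads can retain sticky chromatin. To mislead you, that background would have to favour these seven sites strongly over matched intergenic DNA. Gcr1 relatives would mostly add peaks at their own targets, while nonspecific recovery tends to favour highly transcribed genes. Neither gives much reason to expect the hotspot pattern, although ChIP-qPCR in an euc1Δ strain would confirm the attribution. Dye and amplification biases are reasonably covered by your swap and composition matching.

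I would state that the hotspot average will be clearly higher than the control average, which should lie near a ratio of one, or zero in log2 units. Seven sites are too few to shift the normalising median. To support the word "mainly", also show that the individual hotspots rank among the strongest peaks genome-wide.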